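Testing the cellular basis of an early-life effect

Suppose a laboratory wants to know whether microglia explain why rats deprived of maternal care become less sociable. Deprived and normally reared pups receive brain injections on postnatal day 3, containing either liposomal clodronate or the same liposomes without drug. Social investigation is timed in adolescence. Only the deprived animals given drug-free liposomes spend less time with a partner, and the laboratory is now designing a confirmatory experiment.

Include saline-injected and uninjected pups under each rearing condition, alongside both liposome treatments. Drug-free liposomes are engulfed by neonatal microglia and can change them. Deprivation might reduce sociability only when combined with this disturbance or with the injection, so clodronate could be preventing a partly procedural deficit.

Calculate deprived minus normally reared means by treatment and sex, then compare them through interaction contrasts with confidence intervals. Saline against uninjected tests the procedure, and drug-free liposomes against saline tests the vehicle. Such interactions remain hypothetical. Comparable deficits across all three controls, diminished by clodronate, support a microglial role in deprivation itself.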